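Optical density is meant to track bacterial growth through increasing cloudiness. In coloured wood extracts, however, cells can also lighten the medium, probably by breaking down its ingredients. The fading offsets the cloudiness, and a sterile blank misses it. An optical reading includes every contributor, even those that the blank fails to reproduce.

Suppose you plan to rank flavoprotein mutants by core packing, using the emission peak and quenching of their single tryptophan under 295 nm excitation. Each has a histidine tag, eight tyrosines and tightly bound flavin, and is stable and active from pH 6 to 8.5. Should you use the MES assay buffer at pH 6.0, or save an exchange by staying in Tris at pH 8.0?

Either blank contains only solvent, so background arising within the specimen will be assigned to the target. Here tyrosines correspond to the changeable medium, although they add signal. Some ionize near pH 8 and probably contribute tyrosinate emission at 340–345 nm, making tight cores seem loose. Unlike medium, they cannot be separated by spinning and read alone.

Because 295 nm does not ensure tryptophan-only emission, proceed as follows.

1. Choose pH 6.0. A tyrosine with a pKa of 8 is about 1% ionized there, against half at pH 8.0.
2. Since lower pKa values occur, measure a tryptophan-free variant at matched concentration, pH and settings. If it is dark, rank normally.
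3. If it emits, incorporate 7-azatryptophan, excite at 310 nm and detect near 380 nm. Confirm retained activity and no band from unlabelled protein.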